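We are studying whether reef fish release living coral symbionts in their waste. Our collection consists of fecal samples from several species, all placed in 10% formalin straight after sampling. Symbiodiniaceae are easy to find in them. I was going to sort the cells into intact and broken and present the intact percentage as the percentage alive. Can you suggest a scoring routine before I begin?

Score them with trypan blue, because your intact category would probably include dead cells. Although formalin kills Symbiodiniaceae, those preserved alive at 10% reportedly stay golden-brown during brief staining, while earlier casualties turn blue. Your existing collection should therefore serve. Mix two parts 0.4% dye with three parts suspension, wait five minutes, and divide the brown count by brown plus blue to estimate the fraction alive at fixation. Support is limited, so verify the color difference on healthy and heat-killed symbionts preserved like yours. Resort to intactness only if that check fails.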